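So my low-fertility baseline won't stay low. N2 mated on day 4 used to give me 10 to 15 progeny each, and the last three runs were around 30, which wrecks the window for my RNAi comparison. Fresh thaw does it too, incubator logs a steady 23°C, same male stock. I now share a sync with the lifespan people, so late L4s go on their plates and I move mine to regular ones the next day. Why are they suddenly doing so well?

My best bet is that the lifespan plates contain FUdR, so your worms now get a day of it just as reproduction begins. Continuous FUdR stops eggs hatching, but one day on 25 µM from late L4, followed by drug-free plates, can increase the progeny of hermaphrodites mated on day 4. The mechanism is unclear and other doses may behave differently, so confirm it in your setup. Ask what is in those plates, what they are seeded with, and where they spend the night.

The candidates, in order, are:

1. The plates contain FUdR. Take your share of the sync before it goes onto them.
2. The worms spend that day somewhere cooler. Lifespans are often run at 20°C, which would leave yours physiologically younger despite your own incubator's steady log. Keep them at 23°C throughout.
3. The food differs. Killed bacteria or a different strain can change reproductive aging, so use your original lawns from hatching.
4. The age count has shifted. Their larvae may be staged differently, or their day 4 may be your day 3, which matters when fertility is falling this steeply. Pick L4s yourself and count hours from there.

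To separate these, split one sync at late L4 between your regular plates, their plates, and their plates made without drug. Keep all three at 23°C, transfer the next day, and mate about 20 individuals per group on day 4. If only the drug group gives around 30, you have your answer. If both sets of their plates do, look at the food or medium. If all are low, suspect their incubator, and if all are high, go back to your own sync and staging. For an early clue, look for unhatched eggs on the plates your worms came off.

For the RNAi comparison, keep everything drug-free and recheck the baseline on empty-vector HT115, since it may differ from OP50. Don't pool the last three runs with the earlier ones. If the clean baseline stays high, mating on day 5 should reopen your window.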